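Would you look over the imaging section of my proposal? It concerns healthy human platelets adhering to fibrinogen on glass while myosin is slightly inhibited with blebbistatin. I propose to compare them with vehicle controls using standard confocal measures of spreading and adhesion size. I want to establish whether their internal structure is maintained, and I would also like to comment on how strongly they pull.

A platelet's outline and its cytoskeletal packing respond differently to myosin inhibition. In your system, mild inhibition loosens actin bundles, dims myosin IIA clusters and makes vinculin clusters larger and sparser, while confocal morphology stays normal and adhesion length barely changes. Your proposed measures would miss all three effects.

Make super-resolution the centre of the section. Include vehicle and 3 μM blebbistatin controls, and stain them alongside your test samples to keep labelling comparable. In τSTED images, take perpendicular profiles through bundles and divide summed actin intensity by width. Measure the median intensity of thresholded myosin clusters too. For vinculin, use STORM and run DBSCAN within adhesions, initially with a 17 nm radius and a 15-point minimum, reporting cluster area and localization density.

These readouts are not calibrated against force, so measure pulling on micropost arrays. Expect about half the force to be lost at just 1 μM blebbistatin, with spread area unchanged.

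Rewrite the proposal with the three packing comparisons as its structural endpoints and micropost force as its contractility endpoint.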